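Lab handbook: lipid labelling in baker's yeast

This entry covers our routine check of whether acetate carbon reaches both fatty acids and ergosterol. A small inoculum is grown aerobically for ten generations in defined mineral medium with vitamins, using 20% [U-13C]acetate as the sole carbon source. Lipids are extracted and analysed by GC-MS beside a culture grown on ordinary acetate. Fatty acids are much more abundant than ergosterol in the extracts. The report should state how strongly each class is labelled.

Reading enrichment directly is standard, though it can miss synthesis when scavenged or pre-existing lipid dilutes the label to background. Here, ten generations on acetate alone mean that virtually all lipid comes from the feed, so proceed normally.

1. Measure 13C in each lipid separately, because the report concerns individual classes.
2. Subtract the unlabelled culture's values, because natural 13C contributes to both.
3. Report the excess enrichment, which should approach that of the feed whatever the pool size. A radioactive tracer is unnecessary because the signal lies far above background.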